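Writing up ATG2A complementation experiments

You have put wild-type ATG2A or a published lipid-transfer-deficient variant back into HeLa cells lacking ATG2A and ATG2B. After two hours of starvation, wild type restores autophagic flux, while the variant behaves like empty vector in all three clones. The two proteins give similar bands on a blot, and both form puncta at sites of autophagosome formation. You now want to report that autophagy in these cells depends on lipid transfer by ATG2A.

That claim needs evidence that the variant still tethers membranes. ATG2A both holds membranes together and moves lipid between them, and losing either activity could prevent rescue. Normal bands and puncta are insufficient, because a protein can reach one membrane yet miss the second.

1. Look for tethering measurements on your exact variant under relevant conditions. Several transfer mutants reportedly tether poorly too. This rests on one brief, unquantified in vitro observation, which warrants checking but does not make transfer dispensable.

2. If there are none, purify both proteins and compare capture of fluorescent liposomes by bead-bound membranes. Titrate, because saturation can conceal a defect. Include beads without added protein, because native vesicles can bind liposomes unaided.

3. Compare transfer using identical lipids, vesicle sizes and partners, since WIPI4 and membrane-anchored LC3B stimulate both activities. Use donors with 2% each of NBD- and rhodamine-labelled lipid, and divide NBD fluorescence by its value after detergent. A low result alone is ambiguous, because weak tethering also slows transfer.

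4. On beads, allow for the amount of donor bound. Calculate R = (NBD signal − bleed-through) / rhodamine signal, then divide by R without protein. Values above one indicate dequenching beyond binding. If you score lipid retained after washing, verify that the tether washes off and confirm by dequenching, since attached liposomes also fluoresce.

5. Claim support for a transfer requirement only if tethering survives while transfer and rescue fail. Extra clones cannot substitute, because they all carry the same protein.

If tethering is impaired or untested, write: "The mutated residues are needed for a function beyond targeting. This is consistent with a requirement for lipid transfer, although impaired tethering cannot be excluded." Omit the caveat if tethering is known to be intact under comparable conditions, or if you claim only that the protein is required.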